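An inducible degradation tag is supposed to reveal a protein's job by removing it on command. In Toxoplasma, however, a fluorescent version fused to one kinase already hampers the parasite's gliding, probably through its size. Removal then changes gliding no further, and the kinase looks unnecessary.

Probes that crosslink a small molecule to its RNA targets suffer the opposite distortion. A built-in capture tag brings down unrelated RNA, probably by weak binding, and hides the real target. Whether it blocks contacts or adds them, an attachment takes part in the experiment.

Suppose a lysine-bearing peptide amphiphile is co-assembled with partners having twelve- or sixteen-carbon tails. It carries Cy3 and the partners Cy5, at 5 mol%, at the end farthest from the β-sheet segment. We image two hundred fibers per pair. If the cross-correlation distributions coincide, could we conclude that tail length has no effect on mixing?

As with the kinase, this null result would come entirely from modified molecules, whose added groups may mask a real difference. Here the additions are dyes, which probably alter each monomer's repulsion and hydrophobicity differently. They could raise one score or lower the other, and we would wrongly dismiss tail length.

Swapping the dyes can change both the mean and distribution despite sparse, remote labeling. Smaller or later tagging helps in the other cases, but is no established cure here.

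1. Make both conjugates of all three monomers, and image each pair both ways, keeping the distributions separate.
2. Measure unlabeled mixtures by circular dichroism at the pH plateau. Departure from the composition-weighted pure signals suggests mixing.
3. Dilute unlabeled copolymers and pure polymers 100-fold into D2O, confirm that fibers persist, and follow each monomer by mass spectrometry. Converging kinetics suggest mixing.
4. Judge tail length by agreement between these last two measurements.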